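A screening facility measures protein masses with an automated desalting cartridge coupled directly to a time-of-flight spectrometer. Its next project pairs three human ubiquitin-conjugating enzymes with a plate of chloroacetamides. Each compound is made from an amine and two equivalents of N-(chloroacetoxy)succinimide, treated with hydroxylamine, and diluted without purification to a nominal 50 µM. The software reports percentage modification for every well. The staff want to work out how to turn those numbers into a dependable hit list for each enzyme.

Each number arises from protein that has incubated with an entire reaction mixture. The software divides adduct intensity by total protein intensity, so a collapsing signal can still produce a plausible percentage.

Hydroxylamine can cause such a collapse in some proteins, and desalting afterwards cannot be assumed to reverse it. The mechanism is unsettled, and close homologues can differ. It follows that each enzyme needs its absolute signal compared beforehand, under full assay conditions, with DMSO, hydroxylamine alone, and quenched and unquenched amine-free mixtures.

Where hydroxylamine lowers the signal, omit it. The cost follows from mass balance. For nominal concentration C, ester equivalents E and fractional conversion f, residual ester is at most C × (E − f), or 50–100 µM here.

That ester can add about 76 Da per acylation, so unquenched reagent-only wells must leave the protein mostly unmodified. Otherwise, reduce the ester or purify. Finally, because the wells contain mixtures, accept only expected single adducts exceeding the purified parent's labelling, reject multiple labelling, and confirm with purified compounds.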